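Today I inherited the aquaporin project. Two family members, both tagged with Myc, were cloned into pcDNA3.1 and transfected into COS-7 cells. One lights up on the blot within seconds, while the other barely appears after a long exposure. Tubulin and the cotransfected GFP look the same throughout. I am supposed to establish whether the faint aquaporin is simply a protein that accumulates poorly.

I can't tell yet. One backbone can suppress one insert far more than its relative, and neither tubulin nor GFP would show it. Before any stability work, I'll move both aquaporins into a vector with a different 5′ untranslated region, keeping their tags and Kozak sequences. I'll blot all four constructs together within the linear range and compare the normalized faint-to-strong ratio between vectors. If it climbs toward one, I can't blame the protein. If the gap holds, an intrinsic cause deserves a look. How often backbones do this is unknown, so I need to check mine.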